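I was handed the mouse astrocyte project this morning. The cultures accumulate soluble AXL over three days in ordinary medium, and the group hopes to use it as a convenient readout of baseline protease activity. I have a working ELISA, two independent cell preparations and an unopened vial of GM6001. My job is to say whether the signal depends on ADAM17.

The routine move would be to add GM6001 and dismiss ADAM17 if AXL keeps appearing, but that could give me a false negative. Days of unstimulated shedding can carry on through high, freshly replaced doses while still requiring ADAM17. Blocking a quick phorbol response of another substrate would not reassure me, since that is a different cleavage event. I only know of this problem for one receptor in another cell type, so I will run the drug alongside and see whether it applies.

The verdict has to come from lasting depletion. I need two lentiviral hairpins against mouse Adam17, plus non-targeting, empty-vector and untransduced cultures. I will blot on the first and last days of collection, measure AXL per cell, and take 1 − (hairpin ÷ non-targeting) over at least three biological replicates, using both preparations.

I also want TIMP-1, TIMP-2 and TIMP-3 expressed separately, with caspase-3 checked for toxicity. An effect of TIMP-3 alone would fit, although it has other targets.

If both hairpins cut release, ADAM17 stays regardless of the drug. I will dismiss it only after convincing depletion leaves release unchanged within tight confidence limits.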